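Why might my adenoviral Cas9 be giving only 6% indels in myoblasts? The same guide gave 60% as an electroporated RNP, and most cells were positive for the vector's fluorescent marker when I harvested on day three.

My best bet is too little Cas9 for too short a time. RNP cuts immediately, whereas adenoviral Cas9 has to accumulate, and editing often keeps rising for a week. Myoblasts also have little of the Ad5 receptor CAR, so they can look positive with few vector copies. Try your current dose and three and ten times that, harvesting on days three and seven and keeping the cells subconfluent.

Next, the marker may be reporting virus that makes no Cas9, particularly if it has its own cassette. Repeated promoters or polyadenylation signals can recombine during amplification, as can human and simian CMV promoters in tandem despite their differences, deleting the gene between them. Blot for full-length Cas9 and sequence DNA from the virus itself. If it is rearranged, return to an early seed or rescue it again. A deletion between promoters is likely to recur, so in that case rebuild with an unrelated pair such as CMV and EF1α and check the new stock.

Third, the guide may be poorly expressed even though it works as RNP. Confirm that its cassette is present, that the transcript starts with G for U6, and that the spacer has no run of four or more Ts.

The quickest way to separate these is to electroporate synthetic guide alone into cells two days after transduction. A jump in editing points to guide expression, while no change points to Cas9. If entry is limiting, use an Ad5/35 vector for human myoblasts or an RGD-modified one for mouse. If you just need edited cultures, stay with RNP.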